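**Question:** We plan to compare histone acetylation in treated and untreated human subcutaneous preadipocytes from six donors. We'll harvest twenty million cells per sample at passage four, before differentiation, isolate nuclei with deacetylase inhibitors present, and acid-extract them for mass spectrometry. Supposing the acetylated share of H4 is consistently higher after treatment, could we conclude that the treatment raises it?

**Best answer:** With anything from fat, I first ask whether purifying before extraction is worth the material it costs. A cleanup is a poor bargain when it recovers little and has little to remove. That can be so in mature adipocytes, which are over 95% fat. Homogenizing them whole in 0.33 M sulfuric acid, then removing the oil, can give two to three times the protein of a nuclei-first preparation, still mostly histone. Why the nuclear route loses so much is unknown.

Your cells, however, won't have differentiated. They have no giant droplet, they have ordinary cytoplasm worth removing, and their nuclei pellet as those of other cultured fibroblast-like cells do. So yes, that result would support increased H4 acetylation. Isolate nuclei as planned and analyze the samples as donor pairs.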